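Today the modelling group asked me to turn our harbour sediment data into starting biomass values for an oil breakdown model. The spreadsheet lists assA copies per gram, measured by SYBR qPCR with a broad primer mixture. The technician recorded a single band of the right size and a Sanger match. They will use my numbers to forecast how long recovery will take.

Ordinarily I'd accept those checks and call the counts conservative, but SYBR also counts unrelated products that neither check reliably reveals. Inflated biomass would make recovery look too quick.

I'll assay uncontaminated harbour sediment, deep-sequence high, low and background products, and identify the reads against a general database. Multiplying each count by its target read fraction will test whether enrichment survives, though it won't give validated biomass. If enrichment disappears or that fraction is low, we redesign the primers. Meanwhile, the modellers get only apparent copies, labelled as possibly inflated.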